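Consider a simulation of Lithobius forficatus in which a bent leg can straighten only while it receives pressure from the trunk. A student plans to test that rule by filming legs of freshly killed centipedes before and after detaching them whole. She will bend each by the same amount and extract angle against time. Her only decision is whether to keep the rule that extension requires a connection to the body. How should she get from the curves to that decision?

Start with what could move the leg. After release, its extending torque can be written as

M = T + F + E,

where T comes from pressure supplied by the trunk, F from fluid pressurized within the leg, and E from elastic structures. The filmed motion reflects their sum, acting against resistance from the tissues and the bath.

Detachment sets T to zero, leaving

M = F + E.

This sum causes trouble when someone wants to show that a joint is elastic. Recoil establishes that F + E is positive without establishing that E is, and separating them takes an isolated joint with both ends open.

The student's decision, however, concerns only the connection to the body. Her rule predicts no extension when T is zero. Any positive F + E contradicts it, however the total is divided. The ordinary comparison of attached and detached legs is therefore sufficient, and its steps follow directly.

1. Keep the specimens in 1× PBS, so that the surroundings are alike in both recordings.
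2. With the leg attached, measure its resting angle A. Bend it to angle B, release it, and film the angle θ(t).
3. Detach the leg with its coxa intact, steady its base without squeezing, and repeat that bend. Squeezing the basal segments extends this centipede's legs, so a tight grip would add a torque of her own making.
4. For each recording, calculate the fraction recovered, R(t) = (θ(t) − B)/(A − B), using that preparation's resting angle. R is zero at release and one at complete recovery.
5. Compare the paired curves across animals. The rule requires R to stay near zero after detachment.

Freshly detached legs of this species spring straight, so R will rise quickly in both conditions. She should take that recovery as her answer and remove the rule that extension requires the trunk.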